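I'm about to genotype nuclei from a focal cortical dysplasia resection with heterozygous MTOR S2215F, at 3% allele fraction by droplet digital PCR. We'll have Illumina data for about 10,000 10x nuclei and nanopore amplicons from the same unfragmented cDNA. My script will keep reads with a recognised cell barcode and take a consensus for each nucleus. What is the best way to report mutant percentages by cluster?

Percentages straight from that script could be badly inflated. For MTOR in this tissue, it can call roughly two to ten times as many mutants as bulk DNA predicts.

Work out the prediction first. With equal allelic expression, it is 2 × allele fraction × mean(1 − 0.5^n), where n counts UMIs at the site in each genotyped nucleus. Expect to genotype around 2,000 nuclei. At one UMI each, about 60 should be mutant.

Next, genotype a strict set, keeping only UMIs that Illumina also saw for MTOR. This isn't a proven cure, so compare both sets with their predictions. If either is severalfold high, demand more supporting reads and UMIs. If the strict set is high, also repeat the digital PCR and run verified variant-free tissue.

Don't tune thresholds until mutant microglia vanish, as labs disagree on whether microglia carry the variant. Check DNA before dropping any that pass strict calling. Then report carrier clusters from the strict calls, and mark clusters with few genotypes as unresolved.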